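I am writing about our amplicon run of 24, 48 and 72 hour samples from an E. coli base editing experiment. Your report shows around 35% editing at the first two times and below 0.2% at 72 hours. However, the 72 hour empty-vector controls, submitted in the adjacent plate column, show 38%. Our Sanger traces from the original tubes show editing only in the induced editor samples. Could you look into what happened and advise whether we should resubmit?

The most likely explanation is that the 72 hour editor samples and empty-vector controls were swapped. The controls show about the editing expected of the induced samples, and your Sanger results suggest that the original tubes are correct. Cross-contamination would not readily explain editing disappearing from one column.

Please hold off resubmitting for now. We will compare your submission form with our plate map, index assignments and sample sheet, since the exchange could have happened during plate loading, library preparation or sample naming. Could you send us your plate layout, the affected sample IDs and the Sanger traces?

If we find a documented labelling or index assignment error, we can issue a corrected report without further sequencing. Otherwise, the quickest test is to Sanger sequence any remaining material from one well in each column of the submitted plate. Editing in the control well would place the swap at or before plate loading, while the expected pattern would point to our processing.

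If the records do not settle it, we recommend resubmitting fresh aliquots of all the 72 hour samples and controls, plus one 48 hour sample to link the runs. Please keep the original tubes frozen and leave this time point out of your analysis meanwhile, as it should not be relabelled on the editing pattern alone.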